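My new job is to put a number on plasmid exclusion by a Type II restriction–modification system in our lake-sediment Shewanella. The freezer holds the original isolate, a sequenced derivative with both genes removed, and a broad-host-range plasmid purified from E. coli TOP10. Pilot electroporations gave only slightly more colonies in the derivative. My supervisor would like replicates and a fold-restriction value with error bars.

Replicating the pilot would assume that every other obstacle is equal in the two strains. Is it? Without the methyltransferase, a normally repressed nuclease could become active against methylated DNA, including our TOP10 preparation. That would shrink the apparent effect, and sequencing wouldn't reveal it. I have no good estimate of how likely this is, so I'll design for it.

The essential addition is a strain with the endonuclease disabled and methylation preserved. My reported value will be its colonies per microgram over the isolate's, using unprotected plasmid, with confidence limits calculated on logs.

I also need plasmid grown in the isolate and in the derivative, so that each recipient gets three preparations. If the derivative takes its own far more readily than the isolate's, I'll pass that plasmid back through E. coli. Losing the advantage would point to modification rather than mutation.

Finally, I'll grow competent derivative cells with either the methyltransferase gene or empty vector. Rescue confined to methylated plasmid would support a repressible second barrier. If both mutants behave alike across sources, the pilot design was adequate.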